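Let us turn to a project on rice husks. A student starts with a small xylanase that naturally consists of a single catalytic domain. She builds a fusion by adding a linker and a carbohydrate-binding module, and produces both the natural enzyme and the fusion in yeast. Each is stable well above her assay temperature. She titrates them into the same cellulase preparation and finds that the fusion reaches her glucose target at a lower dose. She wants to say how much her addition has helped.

The customary approach compares an enzyme with and without its module, and its weakness is that the version without may still carry a glycosylated linker. That remnant can depress activity on biomass, making the module look too good. Laboratories have had mixed results here, so if you ever have such a control, check it against a second truncation that ends a few residues past the last catalytic helix.

Now look at her control. It is a natural single-domain enzyme. Nothing was cut away, so it has neither a leftover linker nor a damaged end. She can go straight ahead with the customary comparison.

She expresses her doses in moles, picks one incubation time, and interpolates how much of each protein releases the same glucose. Then she divides the natural enzyme's dose by the fusion's. She repeats this at several targets, with uncertainties, because ratios become unreliable as curves flatten. The result is the benefit of her whole addition, module and linker together, at that solids loading, which is exactly what she asked.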